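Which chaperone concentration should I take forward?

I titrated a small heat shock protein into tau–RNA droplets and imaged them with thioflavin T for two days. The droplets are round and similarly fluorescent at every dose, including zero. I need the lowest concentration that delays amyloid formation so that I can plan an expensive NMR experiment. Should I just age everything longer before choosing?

Best answer: Your untreated sample may have converted already. Droplets can keep their shape and apparent brightness while amyloid forms, so longer imaging might never separate the doses.

Repeat the titration, recording whole-well thioflavin T fluorescence from mixing to plateau. Subtract matching blanks containing dye, RNA and chaperone. For each rising curve, find when it gets halfway from its starting level to its plateau. Choose the lowest dose that reproducibly lengthens this half-time. Before booking NMR, check fresh and aged samples, with and without chaperone, for new unbranched fibrils by electron microscopy.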